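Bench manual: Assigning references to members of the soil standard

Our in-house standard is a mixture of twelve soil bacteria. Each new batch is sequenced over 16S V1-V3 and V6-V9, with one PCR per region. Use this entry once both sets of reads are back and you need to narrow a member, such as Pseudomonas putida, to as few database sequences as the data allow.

1. Prepare a database matching our primers and read length, tolerating two mismatches per primer to include imperfect templates.
2. Remove reads under 0.01% of their region's total, then references with perfect primer matches but no reads in that region. Watch for shallow libraries, which can erase real members.
3. **Fit the whole community three times with unchanged settings: once per region and once jointly.** Joint fitting models counts, so PCR imbalance and read errors can recruit extra references. Despite an average gain, expect some members to resolve better from one region.
4. Keep all the target's groups, since one organism can occupy several.
5. Spread each group's frequency evenly over its members and normalize within the species to get p. Compute exp(−Σ p ln p), the effective number of candidates.
6. Log all three values and provisionally adopt the lowest run's list. If the joint run loses, look for unequal regional counts and additions amplifying in just one region.
7. Verify against the other region and the stock culture's full-length Sanger sequence, because the shortest list can be wrong.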